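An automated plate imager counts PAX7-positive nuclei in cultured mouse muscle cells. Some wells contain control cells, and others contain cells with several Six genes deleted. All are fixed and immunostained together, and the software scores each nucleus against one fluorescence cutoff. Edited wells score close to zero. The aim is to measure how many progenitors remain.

Most people would validate the cutoff on control wells. However, signal is roughly S = kP + B, where P is protein per nucleus, k is staining efficiency and B is background. Passing cutoff T requires P > (T − B)/k. Deleting upstream regulators can lower P, so surviving progenitors fail while controls pass.

Therefore, improve k using edited cells. On glass coverslips, compare routine staining with and without −20°C acetone for 10 minutes and 10 minutes of air-drying before blocking. This is unproven in cultures, so check specificity against no-primary controls. Recount both genotypes using the better preparation.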